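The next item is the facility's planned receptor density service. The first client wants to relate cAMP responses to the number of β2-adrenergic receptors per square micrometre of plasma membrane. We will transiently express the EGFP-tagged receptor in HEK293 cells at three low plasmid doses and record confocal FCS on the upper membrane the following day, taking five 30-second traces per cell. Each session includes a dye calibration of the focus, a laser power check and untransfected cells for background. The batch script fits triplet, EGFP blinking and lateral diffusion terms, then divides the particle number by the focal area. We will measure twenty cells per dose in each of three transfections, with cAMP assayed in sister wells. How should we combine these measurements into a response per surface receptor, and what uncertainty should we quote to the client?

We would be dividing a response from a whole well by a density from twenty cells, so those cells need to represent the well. The density must also represent the surface, which makes us ask how we know that the script's fast decay is blinking. Being too quick for membrane diffusion does not establish that, because the focus reaches well into a cell that is making and trafficking tagged receptor. It has taken actual measurements, beyond anything we could infer here, to recognise that this pool can mimic millisecond blinking and inflate surface counts.

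We'll therefore fit slow 2D and fast 3D diffusion with microsecond photophysics, calculating density from the slow fraction. Before batch fitting, we'll double the pinhole on several cells. A longer fast time supports diffusion, while an unchanged one would justify keeping the blinking term.

To represent the well, we'll scale membrane intensities in random fields to these densities. Each transfection then supplies one slope of cAMP against mean density, after subtracting the untransfected response and excluding saturation. The client's 95% interval is 4.3 standard errors around the mean slope, with beam-area and relative-brightness uncertainties reported alongside.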